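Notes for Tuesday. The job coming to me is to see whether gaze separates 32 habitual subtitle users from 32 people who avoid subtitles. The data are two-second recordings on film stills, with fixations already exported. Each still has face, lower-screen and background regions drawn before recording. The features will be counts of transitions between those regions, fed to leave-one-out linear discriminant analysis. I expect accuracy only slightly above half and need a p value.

Brief recordings, film stills and a slim margin remind me of the trouble with three-state hidden Markov models in SMAC with HMM. With within-condition scaling, one principal component and this classifier, the fitting seed moves accuracy by a few percentage points on such data and changes whether weak results are significant. That calls for refitting under ten preset seeds.

Does anything in my analysis get fitted from a random start? The three regions resemble three states, but they were drawn beforehand. A move from face to background is simply counted, and the count will be identical tomorrow. Linear discriminant analysis is deterministic, and leaving out each person in turn involves no random split. There are no alternative fits for a seed to choose among.

So the ordinary analysis is right. I'll build the counts, keep any scaling inside the training folds and calculate accuracy. For the p value, I'll shuffle group labels by participant and repeat the cross-validation for each shuffle. I'll run that analysis once and write it up.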